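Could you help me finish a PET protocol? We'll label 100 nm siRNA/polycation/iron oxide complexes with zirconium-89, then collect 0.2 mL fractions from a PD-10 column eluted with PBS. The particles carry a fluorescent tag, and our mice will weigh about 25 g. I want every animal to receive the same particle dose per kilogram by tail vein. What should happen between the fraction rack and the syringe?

Start by treating whatever leaves the column as a new preparation. Assemblies that depend on charge can clump while being purified, probably because they touch the packing and repel each other less in a salty eluent.

With your complexes, PD-10 desalting into PBS can itself yield micron-scale aggregates. These carry both tracer and dye, so a fraction can look excellent and still contain material that may stick in the lungs and inflate their PET signal.

I would therefore filter first and work out doses afterwards. Pool about 1 mL from the fractions where radioactivity and fluorescence peak together, and pass it through a sterile 0.22 µm PVDF syringe filter. Fragile as the complexes seem, you can expect about 80% back. Try this beforehand with nonradioactive zirconium, confirming recovery and looking for a single population with a polydispersity index under about 0.3.

Read the filtrate's fluorescence against a calibration curve of the same particles, and count its activity per milliliter. It may be twentyfold weaker than your stock. For a 25 g mouse, multiply the dose per kilogram by 0.025 kg and divide by the filtrate concentration, then check that this volume is permitted and holds enough activity to image.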